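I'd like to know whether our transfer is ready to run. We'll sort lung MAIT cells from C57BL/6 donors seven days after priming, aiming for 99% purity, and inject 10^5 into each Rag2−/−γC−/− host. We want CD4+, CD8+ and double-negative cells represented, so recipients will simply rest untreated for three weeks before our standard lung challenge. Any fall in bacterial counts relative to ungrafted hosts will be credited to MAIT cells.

The usual concern is finding enough MAIT cells to sort, and priming your donors takes care of that.

I would look instead at the decision to leave a graft untreated to keep it whole. Presumably you are avoiding depletion because the wanted cells share markers with the unwanted ones. But a marker tells you where an antibody can bind. When dosing is brief and the population expands afterwards, it does not reliably tell you what will be missing weeks later.

Here the shared markers are CD4 and CD8, and the caution is costly. Conventional T cells can climb from under 1% to 8–10% within two weeks, so you could credit MAIT cells with protection that others supplied.

As it happens, a short, early course against both markers makes conventional T cells undetectable, yet changes eventual MAIT frequency only slightly and leaves all three subsets in roughly wild-type proportions. Nobody knows why.

Give 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on day 2, repeat on day 5 or 6, and stop. Your challenge date can stand. Because modest subset shifts remain possible, first pilot treated against untreated recipients, counting MAIT cells and comparing their split with the input. Tetramer-negative T cells should vanish with treatment. In the main experiment, give the ungrafted hosts the same antibodies.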